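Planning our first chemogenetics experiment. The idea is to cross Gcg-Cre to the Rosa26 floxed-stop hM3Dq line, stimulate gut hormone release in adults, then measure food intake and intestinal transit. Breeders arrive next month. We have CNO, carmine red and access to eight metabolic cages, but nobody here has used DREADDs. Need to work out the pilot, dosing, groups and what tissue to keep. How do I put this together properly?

Build the pilot around specificity, because Gcg-Cre also targets pancreatic alpha cells and, depending on the line, brainstem neurons that suppress feeding. CNO could therefore change your readouts independently of gut hormones. BAC lines can also recombine in smooth-muscle-like cells in villus cores, though whether activating these affects transit is unknown.

1. Cross Cre carriers to homozygous hM3Dq mice. Give Cre-positive and Cre-negative littermates both vehicle and CNO, since CNO converts to clozapine.
2. Pilot 0.3, 1 and 3 mg/kg intraperitoneally in about four adults per genotype. Measure glucose, total GLP-1 and glucagon at baseline and 15 to 30 minutes, using chilled EDTA tubes with DPP-4 inhibitor and aprotinin. Keep the lowest effective dose.
3. Use 10 to 12 per genotype in a randomised crossover, at least three days apart, balancing sex and genotype across cage runs.
4. Acclimatise for three days with saline injections, dose just before dark, and record intake at 1, 2, 4 and 24 hours.
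5. Test transit separately, gavaging 150 microlitres of 6% carmine in 0.5% methylcellulose 15 minutes after CNO. White cage liners make the first red pellet obvious.
6. Keep fixed duodenum, ileum, colon, pancreas and brainstem to map receptor expression, plus frozen plasma. In the pilot adults, stain gut for the receptor's tag with GLP-1, vimentin and alpha-smooth muscle actin, scoring epithelium and villus cores separately.

If the claim must be specific to gut epithelium, consider Villin-Flp with a Cre- and Flp-dependent hM3Dq allele, and source them now.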